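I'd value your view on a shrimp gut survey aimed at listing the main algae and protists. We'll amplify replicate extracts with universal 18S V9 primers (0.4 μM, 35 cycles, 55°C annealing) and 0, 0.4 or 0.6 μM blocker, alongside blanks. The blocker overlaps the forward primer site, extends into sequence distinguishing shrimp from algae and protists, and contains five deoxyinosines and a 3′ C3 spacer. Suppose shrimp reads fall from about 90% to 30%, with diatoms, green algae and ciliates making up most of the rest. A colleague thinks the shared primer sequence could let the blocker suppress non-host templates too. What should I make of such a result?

The colleague's concern turns on whether the shared stretch alone can hold the blocker on non-host DNA at 55°C. Overlap with the primer site is deliberate, because it makes the blocker compete with the primer. A run of five deoxyinosines typically acts as a weakly pairing linker, dividing the oligonucleotide into two short segments that must both match for stable binding. On shrimp DNA both do. On algal or protist DNA the discriminating segment mismatches, so the fully matched primer, at a similar concentration, should win. The C3 spacer prevents the blocker from being extended.

Uniform, mild suppression of non-host templates would leave the list unchanged. To lose a main group, suppression would have to be strong and selective, which requires a shrimp-like sequence beside the primer site. That is plausible for other crustaceans but unlikely for these targets. The shift from 10% to 70% non-host reads represents roughly a twentyfold gain relative to shrimp, spread across three distant lineages.

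The result therefore supports effective, selective host blocking, and with clean blanks it is suitable for listing the main algae and protists. Their proportions among non-host reads in the existing 0, 0.4 and 0.6 μM reactions offer a direct check, and the lowest concentration giving adequate suppression can be used.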